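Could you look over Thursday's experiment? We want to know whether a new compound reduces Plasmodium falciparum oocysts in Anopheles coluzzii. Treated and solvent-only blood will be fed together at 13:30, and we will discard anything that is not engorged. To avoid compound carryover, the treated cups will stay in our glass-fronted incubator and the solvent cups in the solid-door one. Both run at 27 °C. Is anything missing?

Your incubators may differ in light. Mosquitoes kept dark around a feed become infected more often and more heavily, even when feeding hour and meal size match, so your layout could flatter an inactive compound.

Put separately enclosed treated and solvent cups in each incubator. Darken all of them from 10:30, use foil during feeding, and keep them in identical opaque containers for roughly 18 hours more. Check temperature and humidity inside, then restore matching 12:12 lighting. Only one laboratory's evidence supports this, so include spare lit controls to gauge your own effect.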